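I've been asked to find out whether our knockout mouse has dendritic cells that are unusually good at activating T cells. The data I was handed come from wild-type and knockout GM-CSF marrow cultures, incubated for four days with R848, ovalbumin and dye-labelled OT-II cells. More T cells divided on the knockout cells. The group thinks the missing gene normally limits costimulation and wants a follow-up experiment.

Most people would begin by staining CD80 and CD86, but that cannot tell me whether the knockout stimulates more or merely suppresses less. R848 makes these cultures produce nitric oxide and prostaglandin E2, both of which hold T cells back. Nor would a lone NO synthase inhibitor settle it, since the prostaglandin would go on suppressing.

For each genotype I'll cross 40 μM L-NMMA with 10 μM indomethacin from the outset, giving neither, either or both. I'll include wells lacking R848, antigen or both, and measure division, survival, nitrite and PGE2 on day four. My R848 effect is the response with agonist and antigen divided by antigen alone, within one genotype and arm.

If double blockade closes the gap and the knockout makes less of the mediators, reduced suppression is the likely explanation. A gap that persists with both mediators gone makes costimulation worth pursuing.

I'll report the unblocked results with equal prominence. Rescued performance need not predict priming in animals, and low suppression is only a tentative guide, so any such claim needs immunised mice read around day eleven.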